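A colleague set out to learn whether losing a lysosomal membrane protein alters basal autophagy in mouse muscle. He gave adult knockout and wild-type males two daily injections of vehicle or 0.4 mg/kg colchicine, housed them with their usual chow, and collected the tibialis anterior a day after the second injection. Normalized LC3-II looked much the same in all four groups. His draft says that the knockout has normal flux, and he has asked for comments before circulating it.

Reporting normal flux would mistake an uninformative assay for agreement between genotypes. The treated wild types were his positive control, and they did not rise above vehicle. The draft should call basal flux unresolved.

Starting with fed mice was sensible, because this dose ordinarily increases their LC3-II and can distinguish genotypes. However, results across labs are inconsistent and the cause is unknown, so he should confirm the response in fed wild types before committing another cohort.

If it remains absent, he should add vehicle and colchicine groups of both genotypes fasted during treatment, which drives autophagosome formation while disposal is limited. He must keep the dose unchanged, as 0.6 mg/kg can kill mice. A two-day fast can take off around 20% of body weight, so he needs explicit approval, free access to water and a closely monitored pilot to find the shortest fast giving accumulation.

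He can then compare colchicine-minus-vehicle differences through the genotype-by-colchicine interaction within each diet. Fasted arms answer questions about induced flux only. For his basal question, he could treat cultured myotubes with 200 nM bafilomycin A1 for 3.5 hours.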